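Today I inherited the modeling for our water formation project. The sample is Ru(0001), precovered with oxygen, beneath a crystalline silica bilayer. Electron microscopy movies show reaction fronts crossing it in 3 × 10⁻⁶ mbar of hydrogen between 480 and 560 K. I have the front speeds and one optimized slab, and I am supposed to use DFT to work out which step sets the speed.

Nothing tells me where the silica rings sit during reaction. The bilayer is barely attached, and its position could move a barrier by around 0.7 eV. Simply relaxing it assumes that it slides freely, while freezing it stops it rising over adsorbates.

So I need the pathway twice from that slab, once with the silica entirely free and once with its x and y held at their initial values and z free. Adsorbates and upper ruthenium layers relax in both. Each set gets its own nudged elastic bands, including hydrogen entering and water leaving through both silica layers. I'll use low oxygen coverage for dissociation, intermediate coverage for water formation, and bare ruthenium for reference.

Then I'll build two kinetic models using k = (k_BT/h) exp(−ΔG‡/k_BT), with pressure and site area factors. Scaling each forward and reverse pair together will show what moves the front. If hydrogen entry dominates, even a large disagreement over water formation may be harmless. I'll check both against the movies, trust what they share, and give ranges elsewhere.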